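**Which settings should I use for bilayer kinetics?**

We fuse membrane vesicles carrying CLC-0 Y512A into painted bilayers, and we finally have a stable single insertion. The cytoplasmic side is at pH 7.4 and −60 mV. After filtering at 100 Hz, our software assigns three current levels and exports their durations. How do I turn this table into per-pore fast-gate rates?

**Best answer:** Most people cut out the conspicuous silences and analyze everything else, but that leaves short inactivations behind. Y512A's slow gate closes often under your conditions, sometimes for less than 200 ms. Those events merge with the fast closed-time tail, depressing the opening rate while barely changing the closing rate.

Let the distribution decide what goes. Make a semilog survival plot of zero-current durations and obtain τ₀ from its early linear section. Discard zero-current rows exceeding five times τ₀, typically 50 ms, and count neither their time nor the steps into and out of them. Measure τ₀ in your own solutions, since chloride and temperature affect it.

With Tᵢ as retained time at level i and Nᵢⱼ as steps from i to j, opening is (N₀₁ + N₁₂)/(2T₀ + T₁) and closing is (N₂₁ + N₁₀)/(2T₂ + T₁). Opening should agree with both N₁₂/T₁ and 1/(2τ₀). Otherwise, fit explicit inactivated states.

Alternatively, use C212S, which inactivates far less. That advantage rests on limited recordings, so confirm it in your bilayers with a 5 Hz filter.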